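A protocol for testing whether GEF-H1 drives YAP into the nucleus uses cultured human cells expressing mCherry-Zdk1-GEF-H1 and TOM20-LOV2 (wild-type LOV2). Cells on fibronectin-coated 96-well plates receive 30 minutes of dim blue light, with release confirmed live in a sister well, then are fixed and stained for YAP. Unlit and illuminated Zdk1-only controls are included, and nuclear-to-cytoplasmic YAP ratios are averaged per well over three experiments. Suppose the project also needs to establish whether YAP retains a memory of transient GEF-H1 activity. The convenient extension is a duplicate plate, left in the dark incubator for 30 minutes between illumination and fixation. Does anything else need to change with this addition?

Blue light releases Zdk1-GEF-H1 from the mitochondria, and the sister well confirms that step. The unlit and illuminated Zdk1-only controls address baseline and light effects, so the original comparison is reasonable. The extension adds an assumption, which is that darkness promptly ends GEF-H1 activity. Wild-type LOV2 recovers in roughly a minute or less, so the anchor itself should be ready early in the 30-minute wait.

The released protein must still return to that anchor. GEF-H1 can bind microtubules and other partners, depending on which domains the construct retains, and these could delay recapture. Microtubule-bound GEF-H1 is largely inhibited, but it could supply an active pool as it exchanges. Zdk1 alone lacks those interactions and cannot control for this, while confirming release says nothing about return. There is therefore a risk that the dark plate continues to receive the stimulus.

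Even after recapture, the signal has passed into active RhoA, phosphorylated myosin, stress fibres and adhesions, which take time to subside. YAP must then leave the nucleus. Together these steps could plausibly take tens of minutes, so a high ratio at 30 minutes could reflect continued input, ordinary relaxation or a lasting state. Averaging over three experiments would make that ratio more precise without distinguishing the explanations.

The addition needs two changes. First, keep imaging the sister well after the blue light ends, using only mCherry excitation, and measure when cytoplasmic fluorescence returns to its starting level. If it returns promptly, count recovery from that point. If it remains elevated, improve recapture, for example with a higher anchor-to-cargo ratio, before testing memory. Second, replace the single dark interval with a short series, such as 30, 60, 120 and 240 minutes, on separate plates carrying the existing controls. Read a steady return to baseline as a reversible response, and reserve the claim of memory for YAP that stays nuclear long after GEF-H1 has been recaptured.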